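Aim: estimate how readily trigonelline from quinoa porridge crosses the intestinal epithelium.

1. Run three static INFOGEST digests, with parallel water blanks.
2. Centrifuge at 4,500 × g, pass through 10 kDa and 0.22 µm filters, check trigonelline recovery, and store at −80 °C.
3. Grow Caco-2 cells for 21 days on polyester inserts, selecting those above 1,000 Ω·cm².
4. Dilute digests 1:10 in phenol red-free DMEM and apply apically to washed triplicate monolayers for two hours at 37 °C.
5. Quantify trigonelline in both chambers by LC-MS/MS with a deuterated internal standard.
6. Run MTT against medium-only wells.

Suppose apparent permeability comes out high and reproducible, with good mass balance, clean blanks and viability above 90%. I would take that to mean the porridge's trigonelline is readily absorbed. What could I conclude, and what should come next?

Let's put a size on high permeability. With roughly 1 cm² of membrane and 0.5 mL above it, 10⁻⁵ cm/s transfers about 14% of the dose in two hours. A tight monolayer passes well under 1% of a polar marker. Trigonelline is a small zwitterion, so rapid passage suggests either a carrier or a leak, and we need to distinguish them.

What else reaches the cells? The 10 kDa filter removes digestive enzymes, and tenfold dilution largely settles osmolarity. However, INFOGEST uses 10 mM bile salts, leaving up to about 1 mM after dilution. Quinoa also brings saponins, around 1 kDa each, which can pass the filter. Assuming 0.1 to 1% saponin in the grain, 15% grain in the porridge and eightyfold overall dilution, we get roughly 2 to 20 µg/mL. Washing the grain and filtration losses could lower that, but alongside bile and fatty acids it could plausibly loosen the barrier, with no mucus layer for protection. Labs report mixed results on whether 10 kDa filtrates have this effect at 1:10.

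Now we compare timings. Junctions can open within minutes while cells remain metabolically active for hours, so MTT above 90% does not exclude leakage. The resistance threshold only describes the monolayers before exposure. Clean blanks rule out background trigonelline, but cannot reveal a leak when they contain none to cross. Good mass balance and reproducibility would hold equally well for a consistently leaky layer. Analytical error is less worrying, since the deuterated standard and recovery check cover ion suppression and filter losses.

We could conclude that trigonelline survives digestion and crosses digest-exposed monolayers, but I am fairly confident that calling it readily absorbed risks overreading the result. I would repeat the transport step with two additions. First, measure barrier integrity during exposure, using Lucifer yellow flux and resistance readings in digest, blank and medium wells. Second, run pure trigonelline at the same concentration in medium. If the barrier holds and both permeabilities stay high, ready absorption becomes a reasonable prediction. If marker flux rises too, leakage is likelier.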